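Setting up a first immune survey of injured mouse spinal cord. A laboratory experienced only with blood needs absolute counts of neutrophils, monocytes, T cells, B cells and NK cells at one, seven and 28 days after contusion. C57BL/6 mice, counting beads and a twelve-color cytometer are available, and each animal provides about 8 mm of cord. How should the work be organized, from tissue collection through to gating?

Use one panel on a fixed length of cord, and practice on naive cord and spleen first, because cell recovery is the main difference from blood. Plan about six injured and six laminectomy-only mice per time point, staggering surgeries so harvest days include several groups.

Perfuse with 20 mL cold PBS, then weigh the 8 mm centered on the lesion. Mince and digest in collagenase D (1 mg/mL) and DNase I (50 µg/mL) for 30 minutes at 37°C. Strain at 70 µm and spin through 30% isotonic Percoll at 500 g for 20 minutes without braking. Discard the myelin and wash the pellet.

Block Fc receptors, then stain for viability, CD45, CD11b, Ly6G, Ly6C, CD64, CD3, CD19, NK1.1, NKp46, CD4 and CD8. Add beads after the last wash and acquire most of the tube, including at least 1,000 beads.

Gate live CD45+ singlets and set aside CD45-intermediate CD11b+ microglia. Then take Ly6G+ neutrophils, CD3+ T cells, CD19+ B cells, CD64−CD3−NK1.1+NKp46+ NK cells (including CD11b+ ones) and CD11b+Ly6C-high monocytes. Microglia and macrophages may express NK1.1 in inflamed cord, inflating counts based on it alone. This is uncertain after contusion, so check NK1.1 on them against a fluorescence-minus-one control. Injury raises microglial CD45, so interpret the remaining CD64+ cells cautiously. Digested spleen helps place gates.

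Cells per segment equal cell events divided by bead events, multiplied by beads added, divided by the fraction stained. Beads don't correct preparation losses, so keep handling identical. Expect abundant neutrophils but few lymphocytes on day one.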